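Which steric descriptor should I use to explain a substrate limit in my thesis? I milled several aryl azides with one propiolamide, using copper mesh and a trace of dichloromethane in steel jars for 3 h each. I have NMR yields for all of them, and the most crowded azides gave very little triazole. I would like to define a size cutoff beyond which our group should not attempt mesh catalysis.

Rerun the crowded azides with one equivalent of sodium ascorbate for 6–8 h before fitting any descriptor. Your present cutoff would describe a short reaction without an additive, and it could exclude substrates that mesh handles well.

People leave ascorbate out because copper metal needs oxidizing to become Cu(I). Nevertheless, it can help, possibly by freeing Cu(I) from the oxide layer and preserving it. Combined with longer milling, it can take a hindered pair from barely reacting to a useful preparative yield.

For each azide, set up reactions with and without ascorbate, holding the mesh loading, liquid and frequency constant. Quantify them against an internal NMR standard at 3, 6 and 8 h, and extend any that are still progressing. Then plot yield against your descriptor using only points that share the same additive and time. Call a substrate impractical only if it levels off low with ascorbate present.

The effect is known for very few compounds, and your smaller azides may need neither change, so include one of those as a check.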